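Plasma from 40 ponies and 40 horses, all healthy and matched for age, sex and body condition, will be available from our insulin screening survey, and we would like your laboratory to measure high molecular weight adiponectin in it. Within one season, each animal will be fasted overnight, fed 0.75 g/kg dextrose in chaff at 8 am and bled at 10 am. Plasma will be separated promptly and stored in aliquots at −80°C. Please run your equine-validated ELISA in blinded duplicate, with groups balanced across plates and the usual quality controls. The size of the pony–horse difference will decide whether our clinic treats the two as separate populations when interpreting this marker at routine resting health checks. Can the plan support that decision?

The analytical side of this plan is well covered. Prompt separation and frozen aliquots protect the analyte, while a validated assay, blinded duplicates and balanced plates guard against a laboratory artefact. Matching and a single season address the obvious biological confounders. Forty animals per group would estimate the difference to within about 0.45 standard deviations at 95% confidence, enough to recognise a large separation, although too few to establish precise reference limits for each group.

The remaining issue is whether these samples represent the animals as the clinic will see them. The decision concerns resting checks, but the blood will be drawn two hours into an oral glucose challenge. Giving every animal the same dose per kilogram would make that largely harmless if both groups responded alike. However, ponies tend to mount larger insulin responses than horses, even at similar body condition, so the challenge is likely to expose the groups to different hormonal conditions.

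Would that alter high molecular weight adiponectin within two hours? It is abundant and turns over much more slowly than insulin, so the change may well be small. Yet insulin can influence adiponectin secretion, and feeding can shift plasma volume. Nothing supplied establishes how large those effects are in these animals, or that they are equal in ponies and horses. A modest unequal shift might leave the direction of the difference intact while changing its size, and size is what determines the clinic's decision.

The 10 am samples cannot resolve this on their own, because each combines the resting concentration with any response to the challenge. Adjusting for the survey's insulin results would not separate the two either, since insulin responsiveness is also related to resting adiponectin, and adjustment could remove part of the true difference. Because sampling is still to come, the uncertainty can be avoided with one extra blood draw per animal and no extra assays.

As written, the plan would establish a post-challenge difference whose relevance to resting checks is untested. I recommend bleeding each animal just before the 8 am dextrose feed, running the proposed ELISA on that plasma instead, and basing the clinic's decision on those resting values.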